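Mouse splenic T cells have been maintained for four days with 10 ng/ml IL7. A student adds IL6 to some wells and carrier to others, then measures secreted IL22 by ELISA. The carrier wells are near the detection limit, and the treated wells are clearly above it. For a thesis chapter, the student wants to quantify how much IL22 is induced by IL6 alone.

Treated minus carrier would overstate the effect of IL6 alone if IL7 assists it. To see why, let m be basal output, p the effect of IL6, q the effect of IL7 and r whatever arises only when they meet. Mean IL22 then takes four forms:

- With neither cytokine, N = m.
- With IL6 only, S = m + p.
- With IL7 only, M = m + q.
- With both, C = m + p + q + r.

The student measured C − M = p + r. Quiet carrier wells show that m + q is small but say nothing about r. Separating the terms requires the two missing conditions, giving p = S − N and r = (C − M) − (S − N).

The procedure follows from this.

1. To obtain N and S, wash thoroughly and make up cells and stimuli without IL7. Return it at 10 ng/ml for M and C.
2. Because a ceiling on output can mask r, use 0, 1, 10 and 50 ng/ml IL6 in both backgrounds.
3. Include an established IL22 inducer in each background, and plate four replicates of all ten conditions.
4. Harvest at 24 hours to limit deprivation. Solve for p and r at every dose, and see whether r stays positive across separate preparations.
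5. Since output depends on cell number as well as secretion, death without IL7 can also make r positive. Divide each well's IL22 by its viable count, solve again and verify that the inducer works without IL7.
6. If the cells decline, harvest sooner or retain just enough IL7 for survival, and state that dependence in the thesis.

A positive r has support from just one lymphoma line and cannot be presumed in splenic cells. It might also take 48 hours to emerge, and p may still reflect priming before the wash.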